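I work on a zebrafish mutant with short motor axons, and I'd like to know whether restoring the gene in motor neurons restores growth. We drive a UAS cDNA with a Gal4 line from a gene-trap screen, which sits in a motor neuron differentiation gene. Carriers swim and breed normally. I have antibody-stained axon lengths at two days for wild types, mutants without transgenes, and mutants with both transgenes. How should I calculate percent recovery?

You first need mutants that carry the Gal4 trap without the cDNA. The trap may disable one copy of a gene these neurons need, and healthy carriers do not tell you whether mutants tolerate that loss. If it shortens axons further, your present comparison understates recovery. If it lengthens them, it imitates recovery.

Check whether the insertion is homozygous lethal, then breed mutant siblings with one trap copy, either without the cDNA (D) or with it (R). Stage and stain them alongside wild types (W), measure the same segments, and use one average per embryo.

Report R − D with its confidence interval. Percent recovery is 100 × (R − D)/(W − D). A partial value may include repair of damage from the trap, so confirm it with an unrelated motor neuron driver.

Your line may prove harmless. Compare D with transgene-free mutants from the same clutches, and accept your original baseline if they agree within a narrow interval. Keep cDNA-only mutants to check leak, and trap-carrying wild types to see whether the insertion acts alone.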